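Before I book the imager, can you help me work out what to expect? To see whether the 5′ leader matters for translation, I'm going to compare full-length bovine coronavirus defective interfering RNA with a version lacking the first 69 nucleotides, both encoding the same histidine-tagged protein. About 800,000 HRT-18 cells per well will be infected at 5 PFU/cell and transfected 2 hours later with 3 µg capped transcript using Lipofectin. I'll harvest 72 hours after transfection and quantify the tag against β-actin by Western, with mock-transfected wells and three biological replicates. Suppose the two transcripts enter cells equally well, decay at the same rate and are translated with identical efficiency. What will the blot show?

Equal delivery, decay and translation would give equal bands if the transfected RNA were the only template. Here, though, the cells are infected, and a defective interfering RNA is copied by the helper virus replicase. That copying depends on signals at the 5′ end, so removing the first 69 nucleotides, including the leader, should abolish or severely impair it. Helper virus can donate its leader to some defective RNAs, but you cannot count on that to rescue this deletion.

At 5 PFU/cell, nearly every transfected cell should contain helper virus. Over 72 hours, the full-length RNA will be amplified and keep supplying templates, while the leaderless input largely decays. Protein output reflects both the amount of RNA and how well each copy is translated, and β-actin corrects only for loading.

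To isolate translation, compare the transcripts in uninfected cells or a cell-free extract. If the infected setting matters, harvest within the first few hours, before much amplification, and measure construct-specific RNA alongside the protein. Bear in mind that RNA trapped in lipid complexes can inflate that measurement.

As planned, expect a clearly stronger tagged band from the full-length construct, a weak or undetectable band from the deletion, and no tagged band in the mock wells. It will look as though the leader improves translation, even though the difference comes from replication.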